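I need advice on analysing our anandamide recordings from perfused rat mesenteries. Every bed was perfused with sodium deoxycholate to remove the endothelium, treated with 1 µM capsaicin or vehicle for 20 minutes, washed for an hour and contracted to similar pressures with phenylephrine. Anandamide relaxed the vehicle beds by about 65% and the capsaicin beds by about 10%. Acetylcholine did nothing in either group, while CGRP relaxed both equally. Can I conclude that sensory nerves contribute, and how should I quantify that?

A hasty report would call the entire 65% neural, although about 10% relaxation survives capsaicin. The quantity you want is the difference between groups, and you can interpret it in the usual way.

That interpretation becomes unsafe in beds with intact endothelium. There, CGRP released by capsaicin can suppress endothelial nitric oxide production while prostanoids keep acetylcholine relaxation looking healthy. You removed the endothelium from both groups before treatment, and the absent acetylcholine response confirms it. Capsaicin had no endothelial nitric oxide response to take away, so you need no separate test of that pathway.

Express each anandamide response as a percentage of that bed's phenylephrine-induced pressure rise. Subtract the capsaicin mean from the vehicle mean, which gives about 55 percentage points, and report a confidence interval with each rat as one independent observation. Show the matched pressures and equal CGRP responses alongside it, since they establish that the muscle could still respond to the transmitter. You can conclude that capsaicin-sensitive sensory nerves mediate most of the anandamide relaxation in these denuded beds.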